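A two-nucleotide gap separates certain RNA cuts from their sequencing peaks in Bacillus subtilis lacking RNase J1. The method captures only monophosphate ends, so hydroxyl ends stay invisible until the cell trims them.

In fetal mouse ovaries, staining for TEX14 misses many young bridges between germ cells, because that protein arrives after they form. In both cases, something present lacks the feature needed for detection.

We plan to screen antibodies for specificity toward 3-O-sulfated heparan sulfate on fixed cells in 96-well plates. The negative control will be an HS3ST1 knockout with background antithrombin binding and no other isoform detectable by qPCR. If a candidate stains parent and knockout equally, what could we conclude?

This control is certified by a detector narrower than the target class, which leaves other variants free to persist. Motifs that antithrombin ignores are our hydroxyl ends and young bridges. An antibody specific for one could stain both lines and be wrongly discarded.

Equal staining shows only that HS3ST1-dependent, antithrombin-binding sites are unnecessary. Despite both negative checks, most measured 3-O-sulfated material can remain.

1. Digest heparan sulfate from each line with heparin lyases I and II.
2. Quantify disaccharides and tetrasaccharides by LC-MS/MS against carbon-13 standards.
3. Treat the knockout as negative only for structures it has lost.
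4. Test the candidate on synthetic oligosaccharide pairs differing only by a 3-O-sulfate.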